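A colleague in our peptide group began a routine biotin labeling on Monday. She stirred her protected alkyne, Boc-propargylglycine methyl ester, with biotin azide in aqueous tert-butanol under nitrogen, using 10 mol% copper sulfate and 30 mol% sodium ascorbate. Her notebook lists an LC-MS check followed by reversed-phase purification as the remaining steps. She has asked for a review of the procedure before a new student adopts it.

The procedure is appropriate as written. The question worth asking of any such coupling is whether the substrate binds transition metals. Peptides that do, including caspofungin, can remain wholly unreacted even after Boc protection, probably because their crowded amides and hydroxyls capture the catalyst. For them, 2,2′-bipyridine belongs in the first attempt. That advice rests on little evidence and labs disagree, so the student should test it with and without ligand if such a peptide comes along.

Here the alkyne is a single amino acid, protected at both ends. It has no peptide backbone or array of hydroxyls to wrap around copper, so there is no reason to change the catalyst.

She should carry on with the LC-MS check, looking for consumption of the limiting reactant and a product whose neutral mass equals alkyne plus azide. Once that is confirmed, she can purify as planned. Incomplete conversion would call first for fresh ascorbate and better exclusion of air. The student can use the same ligand-free recipe.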